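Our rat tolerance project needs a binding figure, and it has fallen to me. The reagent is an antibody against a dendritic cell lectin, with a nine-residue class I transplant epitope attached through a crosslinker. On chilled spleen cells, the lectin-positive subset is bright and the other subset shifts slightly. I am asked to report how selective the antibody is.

That slight shift in cells supposedly lacking the lectin catches my eye. Chemically attached minimal epitopes can bind dendritic cells themselves, even when chilled, leaving signal that receptor blockade misses. A bare isotype wouldn't reveal this. It is known for just one mouse epitope, so I'll check ours by adding 15 µM free peptide 15 minutes before the conjugate or an equally loaded isotype. If isotype staining mostly disappears while targeted staining falls partly, I'll lengthen the peptide or fuse the whole antigen genetically. Any oligonucleotide we attach later could also bind and needs its own competitor.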